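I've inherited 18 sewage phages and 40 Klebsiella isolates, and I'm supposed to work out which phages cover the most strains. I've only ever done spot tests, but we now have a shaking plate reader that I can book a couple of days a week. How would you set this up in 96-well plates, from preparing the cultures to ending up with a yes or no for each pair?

I'd screen every pair at one high phage dose, then confirm the hits by plating. Four isolates fit on a plate, each with 18 phage wells and three uninfected controls, leaving 12 wells for blanks and phage sterility checks. That makes ten plates per pass.

Titre the phages on their propagation hosts and dilute to 10^8 PFU/mL. Grow isolates to early log phase in LB with 2 mM each of CaCl2 and MgSO4, then dilute to about 10^7 CFU/mL. Add 180 µL of culture to 20 µL of phage or buffer, giving an MOI near 1. A master plate of phages makes this quick with a multichannel.

Read OD600 every ten minutes at 37 °C with shaking for 24 hours, since some phages may lyse only after the control plateaus. Two plates a week means five weeks per pass. If that's too slow, spot test everything first on 0.3% top agar and run only pairs showing any clearing, though you may miss phages that plaque poorly.

Subtract blanks and calculate the percentage reduction in area under the curve against each isolate's control over the full 24 hours. As starting cutoffs, call above 20% yes, below 10% no, and anything between borderline. Resistant Klebsiella often regrow, so treat negatives with a clear early crash as borderline too. Record speed separately as the time the cumulative reduction first exceeds 20%.

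Repeat positives and borderlines from fresh cultures, and spot serial dilutions, since individual plaques confirm replication. For coverage, pick the broadest phage first, even if it's slow, then whichever adds the most new strains.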